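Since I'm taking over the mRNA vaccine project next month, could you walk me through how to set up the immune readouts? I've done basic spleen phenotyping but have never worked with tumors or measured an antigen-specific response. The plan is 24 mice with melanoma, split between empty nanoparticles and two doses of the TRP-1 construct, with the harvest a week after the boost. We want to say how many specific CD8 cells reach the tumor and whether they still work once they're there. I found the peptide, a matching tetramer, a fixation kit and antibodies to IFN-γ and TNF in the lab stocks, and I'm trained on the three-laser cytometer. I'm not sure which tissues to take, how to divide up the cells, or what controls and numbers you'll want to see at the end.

Count with both tetramer and peptide restimulation, in separate wells because stimulation reduces tetramer binding. With a self antigen like TRP-1, tetramer may miss tumor CD8s whose TCRs are sparse or low affinity but still respond to abundant peptide.

1. Take blood, then perfuse and take tumors, spleens and draining nodes. Weigh tumors and digest with collagenase and DNase for 30 minutes at 37°C.
2. Stain a third with tetramer, then viability dye, CD45, CD3, CD8 and PD-1, adding counting beads.
3. Split the remainder between peptide (1 µg/mL) and no peptide, reserving some for PMA/ionomycin. Incubate for five hours, adding brefeldin A after the first, then surface stain, fix, permeabilize and stain both cytokines. Gate to include CD3-low and CD8-low responders.
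4. Include single stains and fluorescence-minus-one controls. Empty-nanoparticle mice provide your baseline.

For each mouse, report background-subtracted tetramer-positive and IFN-γ-positive cells per milligram and as percentages of CD8s. Both can miss cells, so their ratio isn't a functional fraction. Higher IFN-γ counts in tumor but not blood suggest tetramer undercounting. To judge dysfunction, compare IFN-γ intensity and TNF coproduction among responders between tumor and spleen.

Practice on a spare tumor first, and stagger vaccinations to allow two harvest days with balanced groups.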